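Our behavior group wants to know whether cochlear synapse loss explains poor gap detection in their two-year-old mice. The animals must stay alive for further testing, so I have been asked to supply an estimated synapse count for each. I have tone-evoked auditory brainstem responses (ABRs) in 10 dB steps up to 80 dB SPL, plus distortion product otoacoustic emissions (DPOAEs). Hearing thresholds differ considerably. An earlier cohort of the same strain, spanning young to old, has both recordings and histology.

Errors in my estimates could blur a real link with behavior, so the input matters. My reflex is to take wave 1 at 80 dB SPL to get past weak outer hair cells. For the widespread loss of old age, though, amplitude at 60 dB SPL tracks counts better, even with uneven thresholds. Growth slopes offer no improvement.

I will check that the poorest ears have a measurable wave at 60, then fit synapses per inner hair cell = b0 + b1 × amplitude in the earlier cohort, matching tone frequency to cochlear place. Support for 60 comes from only one strain, so I will also try 70 and 80 separately, choosing within the training folds of repeated ten-fold cross-validation grouped by mouse. The model must beat both the mean alone and DPOAEs alone.

The behavior group should expect errors of around two synapses per cell. I will also warn them that hair cell damage accompanies synapse loss, so a correlation with gap detection would not single out synapses.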